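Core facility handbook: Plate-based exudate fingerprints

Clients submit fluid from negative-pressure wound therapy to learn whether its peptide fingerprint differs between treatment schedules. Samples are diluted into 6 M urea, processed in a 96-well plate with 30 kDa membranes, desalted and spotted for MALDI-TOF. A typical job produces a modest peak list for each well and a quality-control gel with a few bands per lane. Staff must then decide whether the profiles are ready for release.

1. Treat sparse lanes as a reason to re-extract. Urea on its own releases too few peptides into the filtrate, and this loss precedes any detector.
2. Dispense 100 µL portions of one original specimen for three buffer conditions, with replicates to expose variation between wells.
3. Add 300 µL of fresh 8 M urea in 10 mM Tris, pH 7.4. Supplement one condition to 0.05% RapiGest and one to 0.1% trifluoroacetic acid. Acid added later with the matrix cannot recover material left above the membrane.
4. Incubate for 30 minutes at room temperature, then filter within the plate's volume and speed ratings, which differ from those of spin tubes. Pool with a 100 µL buffer wash to collect residual peptides.
5. Compare silver-stained lanes, because additional bands show that the original buffer restricted recovery.
6. Acidify, desalt and compare spectra. The recipe is not established for plates or MALDI, so confirm your choice by counting unique peptides with LC-MS/MS.
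7. Rerun the job in the best buffer. Label earlier profiles as urea-only recovery so that clients do not assume they are complete.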